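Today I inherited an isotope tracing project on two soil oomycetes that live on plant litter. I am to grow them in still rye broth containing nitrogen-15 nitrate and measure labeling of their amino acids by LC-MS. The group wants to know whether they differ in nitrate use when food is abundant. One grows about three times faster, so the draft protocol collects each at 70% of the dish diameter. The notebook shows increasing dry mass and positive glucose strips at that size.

That 70% diameter target catches my eye. Coverage is (colony diameter / dish diameter)², so it means 49% of the surface, and in shallow rye broth half the free amino acids can be gone by 20%. The target is probably too late. Neither notebook check reassures me, since sugar can outlast amino acids and mass can keep accumulating without them, perhaps from reserves. Nor will the error cancel. One species may turn sharply to nitrate when depleted while another barely responds. I need the broth itself to define the harvest.

First, I'll make one batch, pour it about 3 mm deep throughout, and put away an uninoculated sample.

Second, I'll run a preliminary series for each organism, taking broth from roughly 10% through 80% coverage. The fast one needs several visits daily, as it could use up its remaining supply within a day.

Third, I'll filter, precipitate the protein, and put the samples through the amino acid analyzer, recording ammonium too. Glycine-calibrated ninhydrin is my fallback, though it lumps ammonium in. Dividing each concentration by the uninoculated value gives the share left.

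Fourth, I'll pick a size for each species that leaves around half or more, trying 20% coverage, or 45% of the diameter, first. If the LC-MS needs more material, I'll combine mats.

Fifth, I'll freeze and test broth from all the labeled dishes, because a lively inoculum could get ahead of schedule.

Sixth, I'll exclude overly depleted cultures before measuring isotopes. I'm committing now to 40–70% left, which is a judgment call rather than a tested standard.

Finally, I'll make sure the two species have comparable residual concentrations and present those with the labeling.

I still won't know exactly where starvation responses start, so a few younger cultures would be a useful check. Changing the depth or medium will mean calibrating again.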